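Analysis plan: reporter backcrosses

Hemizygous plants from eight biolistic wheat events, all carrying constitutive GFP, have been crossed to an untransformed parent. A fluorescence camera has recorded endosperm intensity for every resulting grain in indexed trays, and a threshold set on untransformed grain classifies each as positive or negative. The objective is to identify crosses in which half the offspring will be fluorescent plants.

We will first germinate indexed grains of both classes and link each seedling's fluorescence to its endosperm call. For each event separately, the expected yield from N positive grains will be N × a/(a+b), where a counts grains positive in both tissues and b those positive only in endosperm. A 1:1 endosperm ratio alone will not qualify a cross, because embryos can carry a constitutive reporter without expressing it. Limited evidence suggests losses near a tenth overall but complete in some events, so we will not pool events. Seedling counts will decide.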